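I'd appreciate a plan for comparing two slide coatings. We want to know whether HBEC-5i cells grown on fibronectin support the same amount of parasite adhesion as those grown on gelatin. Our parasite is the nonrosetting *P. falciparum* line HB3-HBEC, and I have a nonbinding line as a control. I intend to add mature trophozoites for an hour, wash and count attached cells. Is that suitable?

Yes, it is. The short assay becomes a concern with rosetting lines such as IT/R29, which can look negative after an hour yet bind after a night of coculture from ring stage. That improvement varies by laboratory, so people with those lines should try both starts. Your HB3-HBEC doesn't form rosettes and gets no clear benefit from the longer protocol.

1. Seed both coatings from one flask and grow them to similar confluence, so that coverage doesn't masquerade as a difference in adhesion.
2. Make a single trophozoite suspension and dispense equal volumes into triplicate wells on each coating. Set up your control line likewise, and include coated wells without endothelium.
3. Incubate at 37°C for an hour, then give every slide the same wash.
4. Fix, stain and code the slides, and count infected cells attached to endothelium in ten fields per well.
5. Subtract the control line's count for each coating, and compare the coatings across at least three independent runs.

Go ahead with the one-hour assay you proposed.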